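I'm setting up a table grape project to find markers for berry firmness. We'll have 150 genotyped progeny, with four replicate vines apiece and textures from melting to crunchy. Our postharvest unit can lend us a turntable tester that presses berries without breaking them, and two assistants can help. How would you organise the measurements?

I would have your assistants score the berries too, and let a genetic comparison choose the trait. In strawberry families of widely varying firmness, trained people's scores expose associations that a non-destructive compression tester fails to detect, although the measurements correlate. This is known only from limited strawberry material and one instrument, so check it in grapes before trusting the turntable alone.

Before harvest, train both assistants to shared nine-point scales, one for fragile to strong skin and one for soft to firm flesh. On each picking day, run ripe berries through the tester and then score those very berries, noting assessor and date.

Use mixed models to test assessor, date and block, and obtain adjusted genotype means weighted by replication. Work out heritability as Vg/(Vg + Ve/4), with Vg the genotypic variance and Ve the residual variance among your four replicates. Then train genomic models on 80% of the progeny and correlate predictions with the remaining means, repeating for 100 random splits.

Map skin and flesh scores as your main traits unless the turntable proves just as heritable and predictable.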